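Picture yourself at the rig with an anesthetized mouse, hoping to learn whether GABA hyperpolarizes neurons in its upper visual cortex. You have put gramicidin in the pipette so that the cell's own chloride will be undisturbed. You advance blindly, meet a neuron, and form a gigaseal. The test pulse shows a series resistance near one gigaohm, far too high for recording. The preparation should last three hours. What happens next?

Most people would wait 30–60 minutes, as they did in slices. Here, that throws away 20–50 minutes on every bad cell. Mix gramicidin at 80 μg/mL into 37 °C solution immediately beforehand, and the useful patches open within about 10 minutes. The rest reportedly never come good. So time the seal, record once resistance settles under 100 MΩ, and change pipettes if it isn't below that at minute ten. This is one laboratory's working experience, so graph your own attempts, and remember that weaker solution or cooler tissue may need longer.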